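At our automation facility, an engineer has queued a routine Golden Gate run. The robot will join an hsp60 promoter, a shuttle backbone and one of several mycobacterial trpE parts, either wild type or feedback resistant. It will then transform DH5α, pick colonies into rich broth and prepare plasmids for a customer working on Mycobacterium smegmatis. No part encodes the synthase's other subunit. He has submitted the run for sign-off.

The transformation host needs changing. However they are assembled, these plasmids express TrpE in E. coli, and the resistant versions may be unrecoverable, probably through toxicity, even when the wild type passes. Rich broth and the omitted subunit offer no assurance. Take the variant reactions off the robot, desalt them and electroporate M. smegmatis with them. Plate everything, identify clones by junction PCR, and sequence the promoter and insert from mycobacterial amplicons. Support for this precaution is narrow, so keep small DH5α transformations to see whether only the wild type comes through.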